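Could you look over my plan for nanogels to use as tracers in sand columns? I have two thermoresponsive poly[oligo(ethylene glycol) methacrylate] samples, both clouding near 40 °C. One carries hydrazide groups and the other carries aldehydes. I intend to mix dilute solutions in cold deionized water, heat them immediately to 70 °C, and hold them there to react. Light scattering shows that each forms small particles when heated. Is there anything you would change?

Go ahead in water. Aqueous heating becomes unreliable when a small dithiol and an amine must reach acrylates inside collapsing chains, apparently because those reagents remain outside. That chemistry calls for dripping everything together from tetrahydrofuran into hot water. Your reactive groups are both attached to polymers that collapse together, so aggregation itself brings the partners into contact.

Start with equal moles of hydrazide and aldehyde, then heat with stirring as planned. Finish with the routine measurement of size and scattering intensity through cooling and reheating to confirm reversible swelling.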